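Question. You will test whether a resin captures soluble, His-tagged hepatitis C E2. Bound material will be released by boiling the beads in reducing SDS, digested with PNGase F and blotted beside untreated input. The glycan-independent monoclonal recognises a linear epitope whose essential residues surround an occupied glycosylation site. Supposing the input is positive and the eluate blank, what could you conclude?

Model answer. Incomplete elution is the obvious concern, but boiling in reducing SDS should release captured protein.

The control and the test sample reach the detector in different chemical states. Recognising one state doesn't guarantee recognising the other, so present material can score as absent. Similarly, a duplicated gene appears to lack introns when they have diverged too far for short sequencing reads to align.

Here the input validates the antibody only for undigested E2, and a working resin might be discarded.

Capture therefore remains undetermined. PNGase F can extinguish detection at an epitope containing a glycosylation site, even when neither sugar nor asparagine is listed as essential, perhaps through the aspartate it creates. Digest the input too, and probe duplicate lanes for His. Include untreated or EndoH-treated eluate, which may remain visible to the monoclonal. A tag-positive band near 35 kDa in the apparently blank eluate would demonstrate capture with lost recognition.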